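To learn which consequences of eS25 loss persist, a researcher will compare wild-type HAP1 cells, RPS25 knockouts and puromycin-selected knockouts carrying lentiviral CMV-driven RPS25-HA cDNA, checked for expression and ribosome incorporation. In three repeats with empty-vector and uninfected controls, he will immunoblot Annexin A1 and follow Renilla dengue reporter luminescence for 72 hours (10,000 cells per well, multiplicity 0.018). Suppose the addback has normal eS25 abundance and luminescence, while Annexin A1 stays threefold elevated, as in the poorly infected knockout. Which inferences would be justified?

Let's follow eS25 first. The cDNA is transcribed from CMV, translated with its tag, and either assembled into 40S subunits or largely degraded. Could the tag, promoter or missing introns leave us with an inadequate replacement? Normal abundance and the incorporation check address losses along that route, and restored luminescence shows that the protein works. We would need a defect that spares dengue entirely yet leaves Annexin A1 wholly uncorrected. That is possible, but unlikely.

Now we follow the light. Our 10,000 cells receive about 180 infectious units, so the signal reflects entry, translation, replication and, by 72 hours, spread. Rescue tells us that this whole chain works again, without identifying which link needed eS25. Provided the empty-vector knockouts stay dim, transduction and puromycin do not explain the recovery.

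Next comes Annexin A1. Could we be blotting old protein left over from before rescue? HAP1 cells divide roughly once a day or faster, and even five divisions during selection and expansion would dilute the original excess about thirtyfold. An undiminished threefold elevation must be actively maintained.

Finally, where did that elevation originate? The addback inherits everything in the knockout line, including any unrelated mutation or expression state captured during cloning. Clonal variation can reach threefold for one protein, so attributing it to past eS25 loss would need the same result in independently derived knockouts.

We can therefore conclude that the dengue reporter defect depends on eS25 and is reversible, while the Annexin A1 elevation persists despite functional eS25 over the period tested. Threefold elevated Annexin A1 is also insufficient by itself to suppress the reporter. The result fits a lasting cellular change after eS25 loss, although it does not establish its origin, an epigenetic mechanism or permanence.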